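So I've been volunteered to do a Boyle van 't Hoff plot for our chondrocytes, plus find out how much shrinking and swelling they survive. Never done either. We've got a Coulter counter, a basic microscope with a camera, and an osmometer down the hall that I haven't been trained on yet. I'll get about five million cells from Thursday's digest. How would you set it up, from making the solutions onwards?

Use the Coulter counter for volumes and a dye assay for survival. Book osmometer training before Thursday, or save sealed aliquots to measure later.

1. Dilute 10× PBS to about 60, 100, 150, 200, 300, 450, 600, 900 and 1,200 mOsm/kg (1× is roughly 290), check the pH and filter.
2. Strain the digest, rest the cells for an hour in medium, and allow two million for sizing and three million for survival.
3. Calibrate with beads in each solution, because conductivity affects the signal.
4. Size triplicates from 200 to 900 mOsm/kg at room temperature, using about 100,000 cells in 10 mL. Read at the early plateau, around one to two minutes, before chondrocytes regulate their volume much. Photograph a few samples as a cross-check.
5. Plot volume relative to isotonic against isotonic osmolality divided by test osmolality. The intercept is the osmotically inactive fraction, typically around 0.3 to 0.4.
6. For survival, expose triplicates of 100,000 cells to every solution for ten minutes, return them to medium, and count with trypan blue. Replate some to confirm recovery.

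Divide live counts by the isotonic control's, since burst cells vanish and flatter percentage viability. Take 90% of control as your limit, convert those osmolalities to volumes using your line, and repeat on two more digests. Shrinkage tolerance can depend on the solute, though it may not in chondrocytes, so if you'll later use sugar solutions, check survival in sucrose at matched osmolalities on one repeat and keep the stricter limit.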